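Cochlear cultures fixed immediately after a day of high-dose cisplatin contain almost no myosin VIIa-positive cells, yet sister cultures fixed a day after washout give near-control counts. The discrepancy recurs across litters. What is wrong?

Most likely the hair cells are still present at the first time point but have temporarily lost their myosin VIIa staining. In neonatal mouse explants, high-dose cisplatin can make it almost undetectable in intact cells, probably by inhibiting protein synthesis, and it returns after washout. Even neonatal cochleae cannot regenerate a nearly full complement in a day.

The quickest test is to add phalloidin and DAPI to the early samples you already have. Count every bundle or cuticular plate above an intact nucleus, and report myosin VIIa intensity separately. Similar structural counts at both times confirm marker loss, and a high-gain scan may reveal faint cell bodies. Scars and missing nuclei mean the loss is real and the late count is wrong.

Three less likely causes are worth excluding:

- Processing may differ. Give both groups identical rinses and fixation, then stain and image them together with time-matched controls.
- The late count may include dead cells or the wrong cells. Apply the same structural criteria, and run a control without primary antibody.
- The late samples may be selected survivors, if damaged explants detach during washout or only the resistant apex remains. Account for every explant and count at matched positions.

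If it remains unclear, follow individual explants live with a hair cell reporter, remembering that it might fade too. Include about 100 µM as a positive control for death, and a 72-hour recovery, because very high doses can spare hair cells while killing supporting cells, and lasting survival is uncertain.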